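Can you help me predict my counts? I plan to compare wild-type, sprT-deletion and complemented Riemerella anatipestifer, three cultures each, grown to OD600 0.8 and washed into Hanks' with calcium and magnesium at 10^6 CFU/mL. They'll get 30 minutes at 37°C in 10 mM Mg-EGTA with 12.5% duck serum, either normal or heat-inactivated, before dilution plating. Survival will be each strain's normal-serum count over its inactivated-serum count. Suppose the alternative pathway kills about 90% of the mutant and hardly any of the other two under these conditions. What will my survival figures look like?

The ratio depends on the alternative pathway working in one tube and the bacteria remaining viable in the other. Calcium in Hanks' might seem to defeat the chelator, but it is only about 1.3 mM against 10 mM EGTA. Free calcium will be very low, blocking the classical and lectin pathways while leaving magnesium for the alternative pathway.

Chelation could also stress the mutant's outer membrane. However, the supplied magnesium helps stabilise it, and any complement-independent loss occurs in both tubes and largely divides out. Growth in inactivated serum should likewise matter little, since 30 minutes after washing allows only modest multiplication, which survivors in normal serum can share.

Survival should therefore be about 10% for the deletion mutant and close to 100% for the wild-type and complemented strains, with plating scatter sometimes giving values slightly above 100%. If the reactions start at 10^6 CFU/mL, all inactivated-serum tubes and the two resistant strains in normal serum should give roughly 10^6 CFU/mL, against roughly 10^5 for the mutant in normal serum. Plating 100 μL would give about 100 colonies at a thousandfold and a hundredfold dilution, respectively.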